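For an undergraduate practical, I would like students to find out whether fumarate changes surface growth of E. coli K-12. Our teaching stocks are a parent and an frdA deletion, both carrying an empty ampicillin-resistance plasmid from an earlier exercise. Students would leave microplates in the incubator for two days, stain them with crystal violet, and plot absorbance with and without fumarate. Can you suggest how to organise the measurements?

The purple in each extract comes from two places: cells attached at the aerated meniscus and cells attached at the oxygen-depleted bottom. Fumarate respiration may affect only the second group. An empty plasmid can boost the first so much that students would overlook a real response. This may or may not occur in K-12, so let the class check.

Obtain plasmid-free versions of both strains and grow all four with and without fumarate, omitting ampicillin for the new pair. Use 200 µL per well in detachable flat-bottom strips.

Hand out solvent only after students have photographed their dried wells in profile and from below, and recorded one score for the ring and another for the bottom. Tell them beforehand that the bottom is the main outcome. They can then measure its intensity in evenly lit images, extract the dye, and plot both measures.

Have them compare rings with and without plasmid, too. Faint rings justify relying on absorbance, whereas strong rings mean that equal absorbances cannot rule out a fumarate effect.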